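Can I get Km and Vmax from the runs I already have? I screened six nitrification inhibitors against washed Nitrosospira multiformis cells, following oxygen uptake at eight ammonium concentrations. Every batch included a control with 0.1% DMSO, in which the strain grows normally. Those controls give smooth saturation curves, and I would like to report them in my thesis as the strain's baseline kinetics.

Measure your baseline again without DMSO. At 0.1%, this solvent can lower both apparent Km and Vmax by roughly 10% to a third while leaving growth normal, and your species appears more sensitive than Nitrosomonas europaea. Affected curves still fit well, so smoothness is no reassurance. Findings differ between labs, so check your own cells instead of applying a correction factor.

Split each of four independent washed cultures between plain medium and 0.1% DMSO. Run both halves to ammonium saturation, side by side, at the same pH and temperature. Fit v = Vmax × S/(Km + S) to each curve, where S is substrate concentration.

For each parameter, take the natural log of each culture's DMSO-to-plain ratio. Calculate mean ± t × SD/√n, with t = 3.18 for four cultures, and exponentiate. Reuse the screen controls only if both 95% intervals fall within a tolerance you chose beforehand. A nonsignificant difference is not enough.

In the thesis, give the solvent-free means and intervals, specifying total ammonium or free ammonia. Until checked, label the old values as solvent-specific and probably low.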